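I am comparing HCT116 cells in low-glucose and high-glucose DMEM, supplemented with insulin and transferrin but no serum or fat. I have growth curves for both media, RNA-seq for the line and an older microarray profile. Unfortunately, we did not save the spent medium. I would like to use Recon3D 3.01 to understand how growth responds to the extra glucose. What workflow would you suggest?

Most people would restrict the model to DMEM, close the sinks, find zero growth and reopen the triglyceride sink that rescues it. That gives the cells a fictitious source of carbon and energy. The real fault is that biomass phospholipids need Rtotal, Rtotal2 and Rtotal3, generic acyl groups with no synthesis route. Fixing this matters more than any later tuning.

1. Disable sinks and demands, admit only medium components and oxygen, and preserve default secretion.
2. Supply the missing route with cytosolic stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. Also add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Measured proportions, balanced for CoA, are preferable to this assumed mixture.
3. Test each donor through a temporary demand, because any blocked one halts pooling. Mind the octadecadienoyl isomer, as humans do not synthesise linoleate.
4. Verify phospholipid formation and growth, then verify that closing all uptake prevents ATP and carbon production.

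Now compare the media. Uptake bounds based on concentration divided by culture time can make growth look too dependent on glucose. If your curves show a plateau, expression limits can reproduce it.

5. Replace RNA-seq zeros, which can abolish growth, with (gene's array intensity ÷ array median) × RNA-seq median. Assign unmatched genes the highest observed value.
6. Score reactions by adding isoenzymes and taking the lowest value among subunits.
7. Limit each allowed direction to α × score, leaving reactions without genes as they are.
8. Start with α too large to constrain anything and reduce it until the pattern across media matches yours.

That last step is a fit, and the approach has little experimental backing, so check it against a glucose level you did not use for fitting. Restored growth does not show that lipid fluxes are right. If you return to serum, model its lipid uptake explicitly, and if you change model versions, check that the gap exists before patching.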